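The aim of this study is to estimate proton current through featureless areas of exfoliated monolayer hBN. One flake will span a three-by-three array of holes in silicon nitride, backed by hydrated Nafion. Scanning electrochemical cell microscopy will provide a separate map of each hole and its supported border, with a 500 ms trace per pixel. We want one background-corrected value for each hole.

Wrinkles will be traced before any background is calculated. Some conduct protons over the nitride from the hole they touch into adjacent maps, so using an entire border would raise the blank and bias our estimates downward.

We will register every map to an atomic force microscopy image of the full array, acquired after Nafion coating. Each pixel's value will be its mean over the final 100 ms, and we will confirm that bare Nafion gives much larger currents than covered Nafion.

Supported activity above the noise will be tabulated separately, with no mechanism assigned, wherever it follows a wrinkle to any of the nine holes. Activity lacking such a link will prompt an inspection for leakage or damage.

Within each hole, wrinkles and rims will form their own categories, as wrinkles there pass roughly five times the current of featureless crystal.

The blank will contain only flat supported pixels distant from wrinkles and rims. For each hole, we will report the mean featureless current minus the mean of that blank.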